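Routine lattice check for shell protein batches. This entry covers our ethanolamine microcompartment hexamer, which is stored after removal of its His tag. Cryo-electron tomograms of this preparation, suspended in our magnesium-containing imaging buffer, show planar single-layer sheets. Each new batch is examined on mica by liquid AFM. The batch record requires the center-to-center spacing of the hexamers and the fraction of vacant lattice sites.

Adsorb the untagged protein directly with magnesium, as usual. Direct adhesion is a concern when a sheet might curve and its shape is being measured, in which case a flexible cationic tag should stay on. These sheets are already planar in suspension, so the mica has no curvature to conceal, and the record asks only about packing.

1. Cleave fresh mica to obtain a clean, level surface.
2. Cover it with imaging buffer containing 5 mM magnesium chloride, which helps untagged protein bind the negative surface.
3. Add protein in small increments, because coverage can rise suddenly. Stop when broad sheets form with some mica still exposed.
4. Allow tens of minutes for assembly, and omit glutaraldehyde because it can disrupt the lattice.
5. Compare an edge height with the structural thickness to confirm a single layer.
6. Scan at low force so that the tip does not create vacancies.
7. Divide the length of a row by its number of intervals to obtain spacing. Divide empty sites by total sites within single scans, since sheets remodel over minutes.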